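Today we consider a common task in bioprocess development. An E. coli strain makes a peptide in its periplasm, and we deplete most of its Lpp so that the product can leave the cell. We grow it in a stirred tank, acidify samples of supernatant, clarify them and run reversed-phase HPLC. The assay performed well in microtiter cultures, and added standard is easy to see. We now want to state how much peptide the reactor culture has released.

Such severely depleted cells shed outer membrane vesicles. These probably shield peptide from acid extraction, so HPLC can miss almost everything. A free standard cannot test that, and plate results need not transfer. Instead, heat whole supernatant in SDS buffer and run a Coomassie-stained Tricine gel beside purified standards. Within their linear range, micrograms of intact peptide divided by microliters of original supernatant gives grams per liter. The evidence covers only one peptide and host, so check your own system, accepting HPLC only when it matches the gel across the reactor run.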